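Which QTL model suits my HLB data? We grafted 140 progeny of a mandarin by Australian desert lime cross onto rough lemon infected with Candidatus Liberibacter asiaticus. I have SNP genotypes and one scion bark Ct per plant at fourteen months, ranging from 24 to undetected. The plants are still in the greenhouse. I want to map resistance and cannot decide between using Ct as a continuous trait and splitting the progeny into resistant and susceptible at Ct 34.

Fix the phenotype first, because either model could map the wrong trait. Infected rootstocks probably feed bacteria into scion stems, and qPCR also counts dead cells. Even tip bark can read positive, occasionally strongly, on scions that have negative leaves and transmit nothing.

Test midribs and young flush repeatedly. Graft apical budwood onto healthy sweet orange and test recipients at 12 and 24 months. Finally, cut scions to 5 cm above the union and test regrowth after 30 days. Map those outcomes, provided susceptible controls turn positive, and keep bark Ct as a separate trait.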